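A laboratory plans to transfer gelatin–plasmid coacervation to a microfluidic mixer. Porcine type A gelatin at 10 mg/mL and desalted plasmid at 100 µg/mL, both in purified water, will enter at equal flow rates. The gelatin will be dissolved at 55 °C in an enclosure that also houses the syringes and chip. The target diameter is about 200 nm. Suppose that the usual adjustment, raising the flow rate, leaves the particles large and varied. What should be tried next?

Aggregation by carried-over salt is the customary suspect, but desalted DNA in purified water makes that unlikely.

More telling is that a single temperature serves two jobs, dissolving a polymer and building something from it. Heat that frees chains from one another can also remove structure useful for assembly, and bringing the components together faster would not restore it.

In this apparatus, the enclosure keeps the gelatin at 55 °C right up to the junction. In vortexed preparations, that temperature yields much less uniform particles, over twice as wide as those made at 37 °C. One unproven explanation is that compact complexes need helices, which gelatin loses above roughly 40 °C. A chip may well suffer likewise, and the laboratory could spend weeks redesigning channels that were never at fault.

The next trial should therefore separate the two temperatures. Dissolve the gelatin at 55 °C elsewhere, and equilibrate both feeds and the chip at 37 °C before pumping. Keeping flow and ratio fixed, compare diameter and polydispersity with runs at 23 and 55 °C. If heat is responsible, both cooler runs should improve. Then screen mass ratios from 20:1 to 100:1. Any stabilizing heat belongs after collection: try four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C on the assembled particles.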